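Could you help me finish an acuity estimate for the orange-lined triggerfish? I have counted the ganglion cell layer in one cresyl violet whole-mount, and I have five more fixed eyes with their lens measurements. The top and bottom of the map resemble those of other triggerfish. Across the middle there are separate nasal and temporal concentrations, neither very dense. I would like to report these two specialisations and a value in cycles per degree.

Hold both claims until you have checked the staining. Triggerfish vitreous is thick, and remnants along the meridian can make a continuous streak look divided, with a peak two to three times too low. The top and bottom would still look normal.

1. Examine both concentrations and the gap beside peripheral fields. A real gap holds strongly stained, scattered cells. If the middle is pale, set this map aside.
2. Use your spare eyes, expecting some to fail. Remove all vitreous without scraping, recheck the meridian, and record anything left.
3. Mount ganglion side up, dry overnight in formalin vapour, and stain. Proceed only when the colour is even.
4. Sample about 200 sites for a coefficient of error under 0.1, halving the grid size at the peak.
5. Multiply lens radius in millimetres by 2.55 to get f. Calculate a = arctan(1/f) in degrees, then acuity as √D/(2a), with D the peak in cells/mm².

One map cannot settle the cause. Report two specialisations if clean preparations repeatedly show both.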